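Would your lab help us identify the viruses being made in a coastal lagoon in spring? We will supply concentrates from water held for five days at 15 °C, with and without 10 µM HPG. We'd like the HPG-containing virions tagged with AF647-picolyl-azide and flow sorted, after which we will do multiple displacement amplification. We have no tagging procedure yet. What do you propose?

We'd be glad to help. Everything downstream rests on recognizing, one at a time, particles that give off hardly any light. With signals that weak, the efficiency of staining decides what gets collected. If we treated your virions like cells, with a quick click, many could stay hidden in instrument noise, and your list would describe only the brightest part of spring production.

We therefore propose a six-hour click under argon with the dye held down to 0.1 µM. The evidence for that exact duration is thin, but it can yield brighter virions and less background than 30 minutes, with DNA suitable for your amplification.

We'll wash each concentrate three times in filtered PBS and add fresh, argon-bubbled cocktail, for final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine in about 250 µL. The tubes will react in the dark at room temperature with minimal headspace. After washing and SYBR Gold staining, we'll sort within 12 hours, gating against your no-HPG concentrate clicked for equally long.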